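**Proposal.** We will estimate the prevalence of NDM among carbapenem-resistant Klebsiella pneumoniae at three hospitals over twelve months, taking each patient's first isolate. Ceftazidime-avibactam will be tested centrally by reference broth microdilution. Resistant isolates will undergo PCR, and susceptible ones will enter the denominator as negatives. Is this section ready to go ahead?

**Review.** Your negatives are inferred from a missing function. Function depends on assay conditions as well as genes, so a medium poor in something essential can turn carriers into apparent non-carriers.

NDM needs zinc, and even reference broth seems to provide too little for some producers to show resistance. Your prevalence could run low by an unpredictable margin. In Enterobacterales, anywhere from none to nearly a quarter of metallo-β-lactamase carriers test susceptible, and the highest rates are unexplained.

Susceptibility cannot stand in for a negative PCR. Please budget to test every isolate for NDM, VIM and IMP, report your own share of susceptible carriers, and alert their treating teams. Some may have truncated genes, so check activity by EDTA-modified carbapenem inactivation before offering zinc as the explanation.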